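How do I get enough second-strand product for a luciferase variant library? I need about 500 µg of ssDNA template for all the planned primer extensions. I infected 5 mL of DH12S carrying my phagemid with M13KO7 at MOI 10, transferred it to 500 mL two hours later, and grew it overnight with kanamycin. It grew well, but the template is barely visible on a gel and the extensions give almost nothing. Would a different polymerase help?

Fix the template supply first. The likely problem is the transfer into 500 mL. With this host and helper, the cells infected at the start determine the yield, and diluting them can wipe it out even though the culture grows well. A high MOI will not rescue it.

Set up two or three 2 L baffled flasks, each with 200 mL of 2xYT and your phagemid antibiotic. A good flask can give over 300 µg, but fuller ones aerate badly. Shake at 37 °C and 225 rpm, and wait for OD600 0.6. Infecting at 0.05–0.1 would cost you most of your template.

Add helper at MOI 3–5. The dose is MOI × OD600 × 8 × 10⁸ × mL, or roughly 3–5 × 10¹¹ pfu per flask. Give it 30 minutes standing and 90 minutes shaking, bring kanamycin to 75 µg/mL, and shake overnight with no added medium.

Next morning, treat the particles from 1 mL with 100 µg of proteinase K in 50 µL of TE containing 0.1% SDS for an hour at 42 °C. Continue if a 0.7% gel shows a bright phagemid band. Not every lab sees these effects, so run a sample grown your old way alongside it.

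Spin and filter the cultures, add 0.2 volumes of 30% PEG-8000 in 3 M NaCl to the supernatant, and hold at 4 °C for at least an hour. Pellet the particles, heat them in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and spin clear.

Load one high-capacity anion-exchange midi column per flask, after confirming its capacity. Silica-purified template tends to give nicked or linear second-strand product, and phenol-chloroform alone may give none. Look for A260/A280 near 1.8, then try one extension with your current polymerase before building the library.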